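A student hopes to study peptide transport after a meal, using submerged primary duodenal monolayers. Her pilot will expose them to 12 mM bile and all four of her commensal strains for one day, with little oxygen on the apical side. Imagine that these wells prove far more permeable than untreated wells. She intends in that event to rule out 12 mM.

Question 1. When is damage a poor reason to rule out a bile dose?

It is a poor reason when it occurs only in controls lacking the model's bacteria. Low-oxygen duodenal cultures can die with 4 mM bile alone yet survive bile and commensals together.

Question 2. Does that apply to her pilot?

No. Her wells include the whole community, and bacteria do not preserve submerged barriers at 12 mM.

Question 3. What should she decide?

She should discard 12 mM as intended and check viability and permeability at 4 mM, with the bacteria still present.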